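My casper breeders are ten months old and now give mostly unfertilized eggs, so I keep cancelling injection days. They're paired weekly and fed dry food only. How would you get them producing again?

My best bet is underconditioned males, since eggs are being laid but not fertilized. Ten months isn't old and weekly pairing is reasonable, but caspers can be weak breeders on dry food alone.

Rest them for two weeks, feeding live brine shrimp once or twice daily alongside fresh, good pellets. House them at about five fish per litre, and check for 28 °C, pH 7 to 8 and a 14 hour day.

Meanwhile, set up about five test pairs each way with proven wild types and score cleavage at two to three hours:

- If only the casper males fail, replace them with fish aged four to eight months, then keep the proven fertilizers in their own tank.
- If the casper females fail, suspect poor or overripe eggs, which look opaque or irregular when laid. Discard that clutch, retry in a week and retire persistently swollen fish.
- If both crosses work, courtship is probably weak. Try two males with three females in a sloped tank with shallow water.

Set up overnight with dividers, pull them in fresh system water at lights on, and use twice your usual number of tanks.

Start raising replacements now, from another casper stock if yours is inbred. To keep injection days going, use wild types, with 0.003% PTU from about 24 hours if your experiment tolerates it.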